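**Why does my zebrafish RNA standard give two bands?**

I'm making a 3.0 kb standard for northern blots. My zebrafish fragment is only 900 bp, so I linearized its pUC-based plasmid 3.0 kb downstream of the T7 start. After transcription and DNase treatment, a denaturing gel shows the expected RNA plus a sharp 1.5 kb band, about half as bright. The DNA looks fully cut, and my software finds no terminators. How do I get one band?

**Best answer**

Look at what lies 1.5 kb downstream of your transcription start. If it is the replication origin, that is your likely cause. T7 polymerase can terminate within pUC-type origins even when software flags nothing. Digesting longer or amplifying the same stretch leaves that sequence in place.

You also have more short RNA than the gel suggests, because stain reports mass. Divide intensity by length for each band: S = 0.5/1.5 for the short one and F = 1/3.0 for the long one. Then p = S/(S + F) = 0.5, so about half your molecules are short.

The fix is to keep the origin out of the transcribed stretch.

1. Count along the direction of transcription from the start to the first base of the origin. Use no more than this length.
2. If a standard that short is acceptable, place your cut or reverse primer before the origin.
3. If you need 3.0 kb, add the difference as insert. For an origin starting at 1.2 kb, clone in at least 1.8 kb ahead of it and end the template at 3.0 kb. You could instead amplify 3.0 kb of zebrafish cDNA covering your probe target, with the promoter on the forward primer.
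4. Make sure there is just one T7 promoter, especially if you use that primer on plasmid DNA.
5. Transcribe a little, treat with DNase and repeat the denaturing gel, as the new sequence could introduce other stops.

The precise stopping point has not been established, and its strength may depend on conditions and on which way the origin is read. You can test the diagnosis yourself: cutting farther downstream should leave the 1.5 kb band unchanged, while inserting DNA before the stop should lengthen it by that amount.

If you are stuck with this construct, excise the upper band and budget for losing half the molecules before recovery losses.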